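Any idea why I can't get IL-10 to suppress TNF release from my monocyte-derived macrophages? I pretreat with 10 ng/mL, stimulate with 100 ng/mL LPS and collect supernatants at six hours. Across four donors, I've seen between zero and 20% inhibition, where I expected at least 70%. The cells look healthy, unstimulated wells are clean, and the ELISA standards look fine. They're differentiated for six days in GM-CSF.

My first suspect is the IL-10 itself, since all four donors failed. In order, I'd consider these causes:

1. The IL-10 is inactive or from the wrong species. Mouse IL-10 doesn't work on human cells, and dilute stocks lose activity with adsorption and repeated thawing. Reconstitute fresh human IL-10 as directed and freeze single-use aliquots with 0.1% BSA.

2. Your samples are saturating the ELISA. Good standards don't exclude this, and these cells can make tens of ng/mL of TNF. Rerun saved supernatants at 1:10, 1:50 and 1:250 before setting up more cells.

3. The conditions are hard to suppress. GM-CSF macrophages are strongly inflammatory and can be less responsive to IL-10, and 100 ng/mL LPS is usually saturating. Try 1 to 10 ng/mL LPS, adding IL-10 an hour beforehand and leaving it in throughout. If you change the medium to add LPS, put the IL-10 back in, since suppression may fade without continued signaling.

To separate these, treat cells with old and fresh IL-10 for 20 minutes and measure STAT3 Tyr705 phosphorylation against untreated cells. If only the fresh stock works, you have your answer. If both work, look to the ELISA, the LPS dose and any medium change. If neither does, test them on fresh monocytes to see whether the macrophages are responsible.

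Should suppression stay weak, differentiate the same donors in 50 ng/mL M-CSF for six days, which usually gives macrophages that respond well to IL-10.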